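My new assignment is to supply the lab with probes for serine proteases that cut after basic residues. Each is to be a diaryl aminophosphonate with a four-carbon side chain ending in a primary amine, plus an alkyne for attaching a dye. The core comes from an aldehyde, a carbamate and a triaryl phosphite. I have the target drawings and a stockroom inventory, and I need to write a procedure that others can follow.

The outcome depends mostly on how I mask the side-chain nitrogen during this Birum-Oleksyszyn condensation. Mono-Boc aminopentanal cyclises. Adding another Boc is the obvious repair, but it yields 5% or less, possibly because the Lewis acid removes one. Phthalimide needs hydrazine, which can cleave the phosphonate esters. An azide should give around 60–70%, so I will build the procedure on that.

1. I will heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours, extract into ether, and wash out inorganic azide before any contact with dichloromethane, acid or copper. Small organic azides can explode, so batches stay small and shielded and are never distilled.
2. I will oxidise the alcohol to 5-azidopentanal with Dess-Martin periodinane in dichloromethane for 4 hours, warming from 0 °C to room temperature.
3. I will stir the aldehyde with pent-4-yn-1-yl carbamate and the phosphite for 16 hours at room temperature. Triphenyl phosphite takes catalytic copper(II) triflate in dichloromethane, with no added reductant that might promote cycloaddition. The 4-acetamidophenyl phosphite takes boron trifluoride etherate in acetonitrile. The 4-chlorophenyl version is an extrapolation and needs a small screen.
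4. I will reduce with polymer-supported triphenylphosphine in THF at room temperature for about 72 hours, supply water to hydrolyse the iminophosphorane, and filter off the resin.
5. I will confirm azide loss by infrared, and check the alkyne and both aryl esters by NMR and mass spectrometry.

My yield estimate has little precedent behind it and covers only the condensation. I will therefore pilot the reduction too, then divide the moles needed by the product of the fractional yields.

Before anyone profiles samples, we will run progress curves, jump dilution and inhibitor-pretreated controls on representative proteases, since a gel band alone does not establish irreversible binding.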